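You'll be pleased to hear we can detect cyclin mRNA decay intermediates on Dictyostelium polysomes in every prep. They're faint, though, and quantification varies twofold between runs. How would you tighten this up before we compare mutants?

That's good news. My best bet for the twofold scatter is uneven RNA recovery, magnified by a signal close to background. Split one lysate across three gradients first. If they disagree, the problem is processing or measurement, and if they agree, look at cultures and harvesting.

1. Add an equal amount of spike-in RNA to each fraction before extraction, dilute the sucrose at least twofold and precipitate with glycogen. Report fragment relative to both spike-in and full-length cyclin mRNA, since mutants may change the full-length level.
2. Strengthen the signal by pooling into light and heavy polysomes. For northerns, use a riboprobe and phosphorimager. For ligation-based qPCR, aim for Cq values below 30, or switch to digital PCR.
3. Harvest at a fixed density, around 2 million cells per ml, because cyclin expression follows growth state. Chill and lyse quickly, avoiding long buffer washes that start starvation, and keep any cycloheximide exposure identical.
4. Run wild type beside the mutants in every spin, with an aliquot of one reference RNA in every assay.

If fragments stay faint and the mRNA is short-lived, try stopping transcription for one half-life before freezing ribosomes, so full-length molecules decay without replacement. This may not work in Dictyostelium, so check fragment enrichment and polysome profiles against cells without shutoff. Use it only for detection, since it distorts steady-state levels.

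Plan on at least four independent cultures per strain, and six or more if the scatter persists. Compare growth rates and polysome profiles too, since a slow-growing mutant can change cyclin fragments without affecting decay directly.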